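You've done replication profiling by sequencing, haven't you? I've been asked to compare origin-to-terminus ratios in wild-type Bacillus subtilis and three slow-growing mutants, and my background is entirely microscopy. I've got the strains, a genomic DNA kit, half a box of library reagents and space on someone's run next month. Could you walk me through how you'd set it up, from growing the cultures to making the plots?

I haven't done bench work myself, but the standard method, marker frequency analysis, is straightforward. I'd use three independent cultures per strain, plus a stationary-phase wild type as a nonreplicating control. That makes thirteen libraries, so check your reagents and agree on indexes with the run's owner. If you're short, use duplicates.

Grow everything in the same medium at the same temperature, say LB at 37°C if the mutants tolerate it. Dilute exponential starters to an OD600 of 0.005, record doubling times, and harvest each at 0.2 to 0.3. Mix 5 to 10 ml straight into an equal volume of ice-cold methanol to stop replication, then pellet and freeze. Fix some cells for DAPI imaging too.

Digest with lysozyme for 30 minutes at 37°C, following your kit's Gram-positive protocol, and include RNase. Quantify by Qubit and prepare the libraries together with minimal PCR. Ask for two to five million reads each, at any standard length.

Map to your parent strain's genome with Bowtie2, discard ambiguous reads and count in 10 kb bins with deepTools. Mask the rRNA operons and any spikes over mobile elements. Normalise for total reads, divide by the control, and plot log2 depth against position. The reference starts at about the origin, so expect a V with its minimum near 2 Mb. Fit a line to each arm, and raise two to the fitted origin-minus-terminus difference to get your ratio, typically around 3 to 4 for wild type in LB. Plot each replicate's ratio by strain.

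Slow growth itself lowers the ratio, so add wild type in minimal medium if reagents allow. Also multiply log2 of the ratio by doubling time to estimate replication time. A low ratio with normal replication time suggests less frequent initiation, whereas a longer time suggests slow or stalled forks. Save some DNA, since origin and terminus qPCR will give you the ratios if the run slips.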